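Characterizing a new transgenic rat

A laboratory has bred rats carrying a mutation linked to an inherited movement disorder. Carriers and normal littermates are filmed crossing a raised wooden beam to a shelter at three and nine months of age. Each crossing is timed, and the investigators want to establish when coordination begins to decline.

Count foot slips on every crossing, and compare times with a two-sided test at each age. Looking only for slowing can miss the onset, because impaired animals may finish first, possibly through poor braking or eagerness to escape. Among Huntington's mouse models, BACHD animals aged 2 to 12 months and young N171-82Q animals can outpace controls on such timed tasks despite rotarod deficits. Direction depends on model, age and task. Laboratories disagree, and rats may differ, so pilot the line on your own beam. Quick crossings with extra slips suggest impairment.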